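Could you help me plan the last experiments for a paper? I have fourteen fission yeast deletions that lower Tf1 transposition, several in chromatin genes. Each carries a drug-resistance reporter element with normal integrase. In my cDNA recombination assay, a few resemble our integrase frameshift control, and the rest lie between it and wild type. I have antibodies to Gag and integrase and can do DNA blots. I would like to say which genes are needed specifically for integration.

The most important change is to your reference. Integrase protein promotes recombination even when catalysis fails. A deletion that blocked only integration would keep that benefit, but your frameshift has lost it. Expect inactive integrase to give around two-thirds of wild-type recombination and the frameshift a little under half. Your strains that resemble the frameshift are therefore probably about a third short.

1. Build several integrase active-site substitutions in your reporter. Verify that each eliminates integration and leaves protein abundance unchanged.

2. Grow these in replicate liquid cultures alongside wild type, the frameshift and all fourteen deletions. Measure recombinants per viable cell, as patches can miss two- to fourfold losses.

3. Divide every frequency by that of wild type to get R. The mean R of the substitutions is your baseline, B.

4. Choose a cutoff just below B, guided by the spread among alleles and replicates. With B at 0.67, you might choose 0.60, but this is a judgment. The usual baseline rests on few alleles, so trust your own measurement.

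5. Report R/B for each deletion. Where R misses the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself. Integration could be impaired too, particularly if transposition drops much further. Treat the ratio as approximate, because recombination may not track nuclear cDNA proportionally.

6. Quantify Gag and integrase in all fourteen, and set aside any with half the normal amount or less. Strains can pass the recombination test despite low protein.

7. Put the frameshift element into the remaining deletions. If integrase protein supplies their extra recombination, they should drop to the frameshift level of a wild-type host.

8. Blot for mature cDNA, bearing in mind that a normal total does not show that it reaches the nucleus.

In the paper, call the survivors candidates for a late step. These tests cannot establish that the genes act directly in integration.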